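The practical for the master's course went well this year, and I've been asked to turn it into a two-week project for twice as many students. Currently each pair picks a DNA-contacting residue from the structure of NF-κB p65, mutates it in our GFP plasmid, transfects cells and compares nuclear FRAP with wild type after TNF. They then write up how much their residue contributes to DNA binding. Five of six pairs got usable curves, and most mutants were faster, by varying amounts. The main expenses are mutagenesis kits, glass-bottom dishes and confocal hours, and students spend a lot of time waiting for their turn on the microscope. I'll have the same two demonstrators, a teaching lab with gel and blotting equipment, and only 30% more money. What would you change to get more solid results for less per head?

I'd replace individual mutagenesis with a shared panel of sequence-verified mutants, and add a gel-shift assay. That cuts kit costs, fills the waiting time and strengthens the conclusion, because faster FRAP alone doesn't establish weaker DNA binding. Expression level and nuclear import can affect the curves, and a substitution can also speed recovery by weakening contact with a slow-moving protein partner.

Choose four to six of this year's plasmids and have the demonstrators prepare one batch of each. Pairs can still pick a residue from the panel and predict its effect, then work with coded samples, with two or three pairs independently testing each mutant. Everyone runs wild type, and the class shares a known binding-dead mutant and a surface substitution away from the DNA.

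In week one, students transfect HEK293T cells and run gel shifts with the extracts and a labelled κB oligo, matching p65 input by anti-GFP blot. Use a fluorescent probe if your imager allows, or biotin with your blotting equipment if not. Include untransfected extract and unlabelled wild-type and mutant competitors. A short extract titration gives a reasonable ranking of binding.

In week two, give each pair one 90-minute FRAP slot with saved settings, or 18 hours in total, plus a spare session. Eight-well chambered coverslips cut glass and transfection costs. Stagger TNF additions so cells are imaged at a consistent time, and aim for ten similarly dim nuclei each for mutant and wild type. One demonstrator stays at the confocal while the other runs the lab, where waiting students practise analysis on this year's curves.

Finally, pool the data and plot recovery half-time against relative binding, treating each transfection as a replicate. Mutants on which the assays disagree will make the best discussions. If one is faster than its DNA binding predicts, ask students how they'd test for a lost partner, for example by co-IP alongside wild type.

If cloning is a required skill, let students make their mutant with bulk polymerase and DpnI, with your stocks as backup. Either way, have a demonstrator pilot the gel shift, confirm that the binding-dead control really is dead and freeze spare extracts, so one failed transfection doesn't cost a pair their project.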